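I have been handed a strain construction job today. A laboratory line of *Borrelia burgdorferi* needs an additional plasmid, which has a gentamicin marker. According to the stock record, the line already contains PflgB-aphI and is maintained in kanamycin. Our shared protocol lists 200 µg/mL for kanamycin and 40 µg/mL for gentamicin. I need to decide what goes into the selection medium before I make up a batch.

Cells with PflgB-aphI can withstand about four times as much gentamicin as usual, with inhibition starting near 80 µg/mL instead of 20. If I simply combine the listed doses, I could end up growing the unchanged parent. I will leave kanamycin at 200 µg/mL and treat 80 µg/mL as my gentamicin minimum. Since that figure may not hold in every background, I will first run twofold dilutions on this very line and a gentamicin-marked control. My working dose must stop the parent completely while letting the control grow freely.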